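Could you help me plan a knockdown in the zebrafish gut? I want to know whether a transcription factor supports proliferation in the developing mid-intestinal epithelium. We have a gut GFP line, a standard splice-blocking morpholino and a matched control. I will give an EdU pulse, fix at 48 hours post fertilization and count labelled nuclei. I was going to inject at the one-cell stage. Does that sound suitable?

Yes, inject as planned. Delivery becomes a problem around 6–8 days, when injected oligo has mostly worn off. In those larvae, a 20 µM bath of ordinary morpholino can partially silence genes in pinocytic mid-intestinal enterocytes. Your endpoint is 48 hours, when injected oligo is normally still active and the gut is not yet taking up swallowed material.

Titrate the injection to a dose that spares general development, and inject siblings with the control. Check splicing by RT-PCR at 48 hours, score the EdU-positive fraction, and confirm with an independent oligo.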